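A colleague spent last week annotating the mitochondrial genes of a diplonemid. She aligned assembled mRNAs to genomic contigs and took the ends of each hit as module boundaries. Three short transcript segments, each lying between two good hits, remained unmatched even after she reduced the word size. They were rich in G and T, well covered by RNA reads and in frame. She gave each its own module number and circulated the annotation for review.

The abundance of G and T right beside the junctions is the telling detail. A-to-I editing appears as G in cDNA, C-to-U editing appears as T, and both often cluster at diplonemid module ends. A dense cluster halts an alignment and can leave no exact seed even for a small word size. Her three segments may therefore belong to modules she has already found. They would be well covered and in frame either way.

The essential revision is to test both neighbours of each segment. She should retrieve the DNA just past the upstream hit and just ahead of the downstream hit, oriented like the transcript and somewhat longer than the segment. After converting G to A and T to C in DNA and cDNA, she should prolong both alignments without gaps, allowing each to contribute.

She must then return to the unconverted sequences, since conversion also hides changes in the wrong direction. Only genomic A to cDNA G and genomic C to cDNA T qualify. A chance fit over L bases has probability 0.5^L at equal base frequencies, so tiny extensions are weak support. Remaining junctional T runs, up to roughly 50 bases, may be appended uridines.

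Wherever an extension fits, she should withdraw the new number and lengthen the neighbour, listing edits, added uridines and ambiguous boundary bases separately. Validation should include editing-tolerant RNA remapping, DNA reads to rule out variants, and a search for precursor reads spanning module body, segment and unprocessed flank. Editing should usually improve the protein's agreement with homologues.

Evidence for such false mini-modules comes from one species, so each segment needs its own verdict. Any that fits neither flank should be sought in all contigs and raw DNA reads with the same tolerance, and reported as unassigned until found.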